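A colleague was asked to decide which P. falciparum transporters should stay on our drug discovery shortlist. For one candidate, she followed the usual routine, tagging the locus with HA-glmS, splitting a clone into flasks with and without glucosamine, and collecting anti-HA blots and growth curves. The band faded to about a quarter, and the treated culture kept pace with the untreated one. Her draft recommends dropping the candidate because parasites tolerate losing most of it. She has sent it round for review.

An untreated HA-glmS line is already a mutant, and it need not make the normal amount of protein. The draft's "quarter" is therefore a quarter of an unknown quantity. Had the insertion raised expression fourfold, the treated parasites would hold a full wild-type supply, and their health would be no reason to drop the target. There is too little evidence to say how often such shifts occur or which way they usually go, so this locus needs its own measurement. I recommend the following before we decide.

1. Repeat the experiment with the parent and independent tagged clones, each with and without glucosamine. Use at least three biological replicates, and harvest by developmental stage in case editing has altered cycle length.

2. Quantify the transporter by targeted mass spectrometry or a native antibody, since the parent gives no HA band. Failing that, use efficiency-corrected RT-qPCR within the unchanged coding region, and label it a proxy for protein.

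3. Normalise to a loading control or reference gene. Divide untreated tagged by untreated parent to get B, and treated tagged by untreated tagged to get r. The share of wild type left is W = B × r, and depletion is 100 × (1 − W) percent. Put intervals on all three ratios.

4. Confirm that the parent's expression and growth are unaffected by glucosamine, and that anti-HA and the native assay agree on r.

5. Follow growth in all four arms, ideally for three cycles or longer, because phenotypes can lag behind expression.

6. Revisit the recommendation. With B near one, the original comparison holds. With high B, slow growth that improves on glucosamine suggests overexpression. With W near one, we need deeper knockdown or conditional deletion. Even healthy growth at low W would not prove the transporter dispensable.

For now, the draft can say that the switch responds, and the candidate should be marked unresolved.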